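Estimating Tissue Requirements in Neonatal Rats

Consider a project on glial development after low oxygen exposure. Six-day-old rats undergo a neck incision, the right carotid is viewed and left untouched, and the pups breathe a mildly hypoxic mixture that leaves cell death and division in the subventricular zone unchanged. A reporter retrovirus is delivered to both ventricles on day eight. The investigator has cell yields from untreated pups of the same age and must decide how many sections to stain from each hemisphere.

Stain equal numbers of sections from the two sides, dividing the desired cell count by the usual yield per section. Extra tissue is needed when ligation combined with hypoxia has recently killed dividing progenitors in one hemisphere, leaving the retrovirus fewer targets there. In this preparation the artery remains open and the dividing population is intact, so both sides offer the virus their normal supply of cells. The existing yields are therefore a reasonable guide. Sample matched levels, and compare counts and fate percentages in the ordinary way.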